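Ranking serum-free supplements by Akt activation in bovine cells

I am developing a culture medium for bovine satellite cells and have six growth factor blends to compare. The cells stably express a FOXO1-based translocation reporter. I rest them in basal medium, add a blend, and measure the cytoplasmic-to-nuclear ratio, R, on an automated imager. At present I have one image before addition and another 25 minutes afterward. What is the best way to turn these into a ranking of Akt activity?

You will need a longer recording, because those two images cannot show how much of the movement is due to Akt. Sudden growth factor exposure can drive this kind of reporter out of the nucleus by other routes, probably other kinases. A blend that triggers those routes strongly could win your ranking undeservedly, and your first image cannot correct for something that starts after it was taken.

In starved human MCF10A cells receiving EGF plus insulin, the nonspecific phase lasts about an hour. That is a narrow basis for predicting bovine cells, so establish the timing for each blend.

1. Give every blend three pretreatment arms: vehicle, MK2206 and ipatasertib. Titrate both inhibitors to the lowest fully effective concentration in your cells, and include wells that receive no blend.
2. Film 30-60 minutes of baseline and six hours of response. Inhibited cells may rise and then sink to a low level. That hump alone is no sign of a failed drug.
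3. From population median changes relative to baseline, work out the resistant fraction, f(t) = ΔR_inhibitor(t) / ΔR_vehicle(t). It will be unreliable for any blend that barely moves R.
4. Choose one window in which f remains near zero with both drugs for all responding blends. This might be 90-360 minutes. If controls are impossible, omit at least the first hour and call the ranking provisional.
5. Trim dividing cells about 75 minutes ahead of their abrupt mitotic fall in R, which comes from changing shape.
6. Calculate each cell's window median minus its baseline median, summarize by well, and rank the blends across replicate wells.
7. Make sure inhibited wells score about as low as unstimulated wells or lower, and that adding inhibitor on the plateau reduces R.
8. If the best blends tie at a ceiling, dilute them or extend the movie. Saturation can mask differences for several hours.

This ranks sustained Akt activity. If activation at 25 minutes also matters to you, blot for phosphorylated Akt or PRAS40 at that time.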